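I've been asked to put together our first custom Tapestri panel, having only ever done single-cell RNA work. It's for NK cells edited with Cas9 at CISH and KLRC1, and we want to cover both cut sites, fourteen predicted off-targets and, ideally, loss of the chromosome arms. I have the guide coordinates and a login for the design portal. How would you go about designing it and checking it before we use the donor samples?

I'd build one panel of roughly 100 to 150 amplicons and pilot it on expendable cells.

1. Submit all sixteen sites in the portal's genome build. Center the cuts, keeping primers about 50 bp away or more, and confirm that reads will span them. Bulk sequence both edited sites first, since short amplicons can undercount deletions over roughly 40 bp even with primer sites intact. If common deletions would leave products below about 170 bp, try a longer amplicon, though the cutoffs and remedy are provisional.

2. For arm loss, add 15 to 25 amplicons each on 3p (CISH) and 12p (KLRC1), mostly between cut and telomere, with some on the centromeric side. Target common SNPs so that loss of heterozygosity supports read depth.

3. Add 20 to 30 reference amplicons on other chromosomes. SNPs here also measure allele dropout and distinguish pooled donors.

4. Check primers for common variants and paralogs, especially because KLRC1 closely resembles KLRC2 and KLRC3. Ask Mission Bio to rescue failed targets, and cover any remaining ones by bulk sequencing.

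5. Pilot edited NK cells mixed with unedited cells from another donor. Aim for calls at each cut site in at least 80 to 90% of cells, dropout around 10% or less, and edited allele frequencies and indel lengths matching bulk. The unedited cells set your false arm-loss rate.

Unlike in RNA work, you can't lean on neighboring genes to cover a failed target, so allow time for one redesign. Bank unedited cells from every donor, and use deep bulk sequencing for off-targets near 0.1%.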